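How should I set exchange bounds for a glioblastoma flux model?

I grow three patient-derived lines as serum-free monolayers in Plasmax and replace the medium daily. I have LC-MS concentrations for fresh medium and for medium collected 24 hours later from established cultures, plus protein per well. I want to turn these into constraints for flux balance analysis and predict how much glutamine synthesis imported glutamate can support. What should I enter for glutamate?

Best answer: Get an early time course before fixing that bound. Plasmax supplies only about 100 µM glutamate, which these astrocyte-like cells can clear in roughly 3 hours. Dividing the loss by 24 would then understate uptake about eightfold or more, and your model would treat your feeding schedule as a transport limit.

Keep your density and volume, and collect medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, with cell-free wells in parallel. Correct for cell-free changes and fit the initial straight portion. Multiply the fall in µM per hour by the volume in mL and divide by mg of protein to get nmol per hour per mg, then convert to your model's units. Several fitted points should sit well above the detection limit, and removing the last should barely alter the slope.

If glutamate runs out early, model two states. Use the fitted uptake for the pulse after feeding, and almost no net import for the remaining 21 hours or so. Findings vary between labs, so confirm the timing in each line.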